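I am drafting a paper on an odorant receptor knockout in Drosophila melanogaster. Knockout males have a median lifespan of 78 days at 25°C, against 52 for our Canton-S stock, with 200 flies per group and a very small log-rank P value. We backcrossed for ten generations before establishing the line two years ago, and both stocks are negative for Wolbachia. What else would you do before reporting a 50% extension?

Writing this up now could present a shortened control lifespan as an extended mutant one. Healthy wild types can reach medians of 70–90 days at 25°C, although sex, diet, and background matter. Your knockout may simply be normal. Controls at 45–60 days look familiar, but that does not make them healthy.

Symptomless infection, particularly with Nora virus, is widespread in fly stocks, and neither backcrossing nor Wolbachia testing addresses it. When a control loses a fraction f of its life, an unaffected mutant appears to gain f/(1−f). False gains of roughly 30–60% are plausible, and losing one third would explain your whole result. Those sizes rest on limited, correlational evidence, so I would settle it in your own flies.

1. Screen the knockout, Canton-S, and a second wild type by RT-qPCR for Nora virus, adding Drosophila A, C, and sigma viruses if possible. Use adults aged at least three weeks, with a positive control and a host reference gene.
2. Should any stock be positive, bleach embryos from all three in 3% bleach for three minutes. Rinse twice in distilled water, a minute each time. Do this even if all are infected, because the cost may differ by genotype. It will not clear sigma virus.
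3. Restore bacteria through fresh food or cultured commensals. Never seed vials with feces or spent food from untested flies, including your Canton-S.
4. Allow at least two generations, and confirm that descendants are negative before collecting males. Flip them apart from other stocks and retest aged flies in each cohort, because routine handling can bring the virus back.
5. Run three or more independent cohorts and analyze their medians by ANOVA, correcting for multiple comparisons. Your log-rank test counts each fly as independent and can confuse vial effects with genotype.

If cleaned Canton-S matches the knockout, drop the longevity claim. If the advantage holds, confirm it by rescue or an independent allele.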